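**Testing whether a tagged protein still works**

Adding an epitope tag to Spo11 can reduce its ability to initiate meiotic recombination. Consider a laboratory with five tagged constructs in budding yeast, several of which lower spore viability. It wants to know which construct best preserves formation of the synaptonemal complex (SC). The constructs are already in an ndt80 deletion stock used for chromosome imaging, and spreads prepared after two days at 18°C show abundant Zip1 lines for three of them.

A quick reading would pass all three constructs as functional, although any of them might scarcely support synapsis in a normal meiosis. Cells lacking Ndt80 remain in prophase, where a feeble Spo11 probably goes on making breaks. Given long enough, a strain that ordinarily has only occasional short stretches of SC can show some in almost every nucleus. Other weak variants benefit very little, so equal treatment does not preserve their order. The untagged control gives no warning, because it has little to gain.

The essential remedy is to compare cells that are free to leave prophase. Make each construct homozygous in isogenic NDT80 diploids without other prophase blocks. Sporulate them at one fixed temperature, since weakened Spo11 is often cold sensitive. Use a preliminary time course to locate each strain's peak of Red1-positive nuclei and SC, and harvest there. A slow background may need about 30 hours at 18°C, whereas hourly sampling from 3 to 7 hours is a sensible first attempt for SK1 at 30°C.

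Stages are then matched at the microscope. Stain for Zip1 and for Red1, which builds up during prophase and is gone by the first division. Score at least 100 Red1-positive nuclei per sample, however many spreads that takes. Record zero or one Zip1 line as no SC, because polycomplexes can appear linear. Record two or more as partial SC, and lines throughout as full SC. Report (partial + full) / Red1-positive nuclei and full / (partial + full).

The order should persist at neighboring times and roughly follow crossing over in unarrested cells at that temperature. Measure crossovers physically or in spo13 dyads, since selecting fully viable tetrads can roughly double the estimate for severe defects.

Evidence for the distortion comes from long, cold arrest of hypomorphs in one slow background, and the extra breaks are inferred. Its size for a given tag, or for brief arrest in SK1, must be checked with arrested and NDT80 cultures side by side.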